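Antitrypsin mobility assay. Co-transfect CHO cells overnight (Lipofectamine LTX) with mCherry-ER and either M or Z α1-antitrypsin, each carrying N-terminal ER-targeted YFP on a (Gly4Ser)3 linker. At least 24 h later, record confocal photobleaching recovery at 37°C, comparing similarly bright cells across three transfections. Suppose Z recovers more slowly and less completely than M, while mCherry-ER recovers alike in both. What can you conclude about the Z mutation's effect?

Let's start with what recovery measures: unbleached molecules moving into the bleached patch. It slows if those molecules are larger or bound to something, if the lumen is more viscous, or if the patch is poorly connected to the rest of the ER. Incomplete recovery means that some molecules aren't replaced during our recording.

So could we get this result with Z moving as freely as M? Z can reshape the ER into inclusions, and even a free protein recovers poorly in an isolated compartment. But mCherry-ER shares that space, so fragmentation or a general rise in viscosity large enough to explain the difference should slow it too. It recovers alike in both, which points us to the antitrypsin itself. A small protein could still pass through a mesh of immobile Z, and that would fit what we see.

Next we should consider the YFP, which adds about 27 kDa and could affect folding or assembly. Both variants carry the same tag and linker, at the N terminus, away from the C-terminal region involved in polymerization. We are also comparing similarly bright cells, so concentration-dependent YFP stickiness and reversible bleaching should be similar. If the mutation did nothing, we would expect overlapping curves. To mislead us, the tag would have to create a defect only in Z, which is unlikely given that untagged Z already misfolds and polymerizes. It might change the size of the effect, but is unlikely to account for it.

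We can therefore conclude that the Z mutation reduces antitrypsin's mobility in the ER and increases the fraction that is immobile over the recording, without detectably hindering a small luminal protein. That fits polymer formation, although recovery alone cannot separate polymers from other aggregates or chaperone-bound complexes. To name polymers as the cause, we would add staining with a polymer-specific antibody such as 2C1.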